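Read hastily, a clean NMR titration seems to settle which of two small molecules binds a partner more tightly. Follow a different proton on the same molecule, however, and the order may flip, for reasons still unknown. A ranking obtained through one reporter may describe that reporter as much as the things ranked.

Exercise.

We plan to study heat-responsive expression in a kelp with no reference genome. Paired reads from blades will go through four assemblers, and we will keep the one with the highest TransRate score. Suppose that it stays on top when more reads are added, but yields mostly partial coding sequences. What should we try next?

Solution. The data have grown while the reporter has stayed the same, and extra data cannot reveal a reporter's slant. TransRate stands where the single proton stood. Its steady verdict might persuade us that the RNA can yield nothing better, while a rejected assembly holds the genes intact.

Only the pattern carries over from NMR, since here the preferences are known. TransRate rewards correctness and low duplication but is lenient about fragments. Simply switching to RSEM-EVAL would exchange biases: it can give nearly the opposite order because it rewards completeness and, despite a size penalty, is lenient about duplicates and misassemblies. The evidence is mixed between labs and comes mainly from model animals and plants, so in kelp this is a suspicion.

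To settle it, run both scores with identical reads and a 200-base cutoff. Compare complete, fragmented and duplicated conserved genes using BUSCO. Count proteins nearly covered by one contig, because pooled coverage hides breaks. Discard clearly fragmented or incomplete candidates, then take the least redundant of those with similar completeness.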